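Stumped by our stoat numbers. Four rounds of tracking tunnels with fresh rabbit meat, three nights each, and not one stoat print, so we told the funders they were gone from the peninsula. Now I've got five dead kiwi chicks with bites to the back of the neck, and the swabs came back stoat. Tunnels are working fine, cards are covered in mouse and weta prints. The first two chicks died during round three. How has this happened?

Most likely stoats were there all along and weren't entering the tunnels. The deaths during round three show that at least one was present while the cards showed none. Tunnels detect stoats poorly at low density, three nights is short for an animal ranging over a hundred hectares or more, and survivors of trapping are often wary of boxes. Mouse and weta prints only show that the cards work.

Plentiful prey may also have made the rabbit unattractive, or mice may have stripped it early, so check some baits after one night. Reinvasion across the neck or by swimming is the other possibility. Ask the lab whether the swabs can be genotyped against earlier carcasses, which may separate survivors from immigrants. One stoat could have killed all five.

Start trapping now around the kill sites, remaining nests and the neck. Use DOC 200s, including run-through sets, with fresh rabbit, eggs or stoat bedding. Monitor with lured cameras for at least three weeks, and book a stoat detection dog as the quickest way to narrow the search. If kills continue, discuss toxins with DOC, and ask now about moving chicks to a creche.

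Tell the funders promptly that stoats are confirmed and that the tunnel results couldn't establish absence. A method that misses animals in one place may do well in another, so before declaring them gone again, check your tunnels and cameras where stoats are known to be present but sparse. Use those detection rates to report the chance that your survey would have found one.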